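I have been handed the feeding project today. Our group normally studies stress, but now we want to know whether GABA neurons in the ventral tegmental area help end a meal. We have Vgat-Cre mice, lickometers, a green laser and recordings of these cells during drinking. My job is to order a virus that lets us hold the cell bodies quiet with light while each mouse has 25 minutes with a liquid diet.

I'll order Cre-dependent eNpHR3.0 and start at about 10 mW of continuous 532 nm light. Arch's large currents tempt me, but currents from other preparations can't tell me what lasts through a meal. In these neurons, eArch3.0 inhibition can wane within a minute, whereas eNpHR3.0 can hold for half an hour. Fading could make the cells seem irrelevant to feeding.

The evidence is thin and labs disagree, so I'll record with an optrode for all 25 minutes. I want late suppression about as deep as early suppression, each measured against unlit feeding.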